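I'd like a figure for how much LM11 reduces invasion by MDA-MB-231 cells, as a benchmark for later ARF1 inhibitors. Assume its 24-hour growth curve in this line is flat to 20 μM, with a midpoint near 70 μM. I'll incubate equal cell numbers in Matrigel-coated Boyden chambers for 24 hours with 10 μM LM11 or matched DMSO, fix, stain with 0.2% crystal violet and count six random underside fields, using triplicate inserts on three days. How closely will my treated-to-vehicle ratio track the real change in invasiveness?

If this ratio turned out wrong despite clean controls, I would look first at the underside count, because it can't tell me why a cell is missing. Could LM11 simply have killed cells or slowed their division? To mimic a halving of invasion, it would have to remove roughly half the cells capable of crossing. Yet 10 μM is half the highest dose on the flat part of the curve and a seventh of the midpoint, over the same 24 hours. I would expect a few percent from this at most.

What might that growth curve miss? If the upper chamber is serum-free, less drug may be protein-bound, and the cells could be more sensitive. That shift would have to exceed twofold before toxicity even began, and be considerably larger to explain a strong reduction. It is possible but unlikely to dominate, and a viability well in the chamber medium would cover it.

I also wonder whether treated cells could cross and then wash off, since ARF1 contributes to adhesion. That would need substantial selective detachment, which seems unlikely at a dose that leaves growth unchanged. Weaker grip on the Matrigel, meanwhile, is part of a real loss of invasiveness.

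So I expect your ratio to track the real change closely, limited mainly by insert and field scatter, roughly 10 to 20 percent of its value. Calculate it within each day, report one minus the mean ratio as inhibition at 10 μM over 24 hours, and run LM11 alongside later inhibitors as the benchmark.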